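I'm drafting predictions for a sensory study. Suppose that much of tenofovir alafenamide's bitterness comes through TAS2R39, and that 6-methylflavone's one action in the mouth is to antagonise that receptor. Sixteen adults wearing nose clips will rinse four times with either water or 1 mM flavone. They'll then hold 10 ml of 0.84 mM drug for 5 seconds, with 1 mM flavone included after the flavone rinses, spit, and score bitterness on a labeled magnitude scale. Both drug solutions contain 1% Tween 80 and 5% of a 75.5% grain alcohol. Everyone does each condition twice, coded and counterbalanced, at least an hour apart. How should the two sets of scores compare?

A bitter compound is tasted when it activates TAS2R receptors on taste cells, and an antagonist reduces the share of that activation passing through its own target. The four rinses expose TAS2R39 to the flavone before the drug arrives, and including it in the drug solution keeps it present during the five seconds of tasting. Nose clips remove most odour cues, while the Tween and roughly 3.8% ethanol contribute the same background taste to both drug solutions.

One might wonder whether 1 mM flavone tastes bitter itself, since many flavonoids do, and whether that would fill in the bitterness it removes. To do so, it would have to activate another bitter receptor or produce some other oral sensation. You have supposed that its only action in the mouth is to antagonise TAS2R39, so it has no route for adding bitterness in this prediction.

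Scores should therefore be lower with the flavone than after the water rinses. Expect partial suppression, because any bitterness from other receptors or from the vehicle will remain, and the block of TAS2R39 need not be complete. The information given doesn't fix a percentage, as that depends on receptor occupancy and on how perceived intensity scales with receptor activity. The reduction will probably vary among people, with some showing a clear drop and others little change.

Each person serves as their own control, which removes much of the variation in how people use the scale. Counterbalancing spreads order effects across the conditions, and an hour should allow ordinary adaptation and aftertaste to fade. Average each person's two ratings per condition and compare the sixteen pairs, usually on a log scale for these ratings. Your prediction should be that mean bitterness falls with 6-methylflavone, while the drug remains somewhat bitter.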